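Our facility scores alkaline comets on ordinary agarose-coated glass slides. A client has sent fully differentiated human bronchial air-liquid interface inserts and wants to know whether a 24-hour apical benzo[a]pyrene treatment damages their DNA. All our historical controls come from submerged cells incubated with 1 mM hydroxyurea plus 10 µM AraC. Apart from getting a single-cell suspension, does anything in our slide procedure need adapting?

Yes, the inhibitor incubation does. Your mixture raises DNA damage in differentiated bronchial vehicle controls, leaving less room to see a treatment effect. This happens in the living tissue, so it matters whether the cells end up on slides or in microwells. Historical monolayer controls will not warn you about it.

You still need some inhibitor to make repair of bulky adducts visible as breaks. Plan on 0.25 mM hydroxyurea and 2.5 µM AraC below the insert for the entire treatment. On spare inserts, compare that with no inhibitors and with 0.125, 0.5 and 1 mM hydroxyurea, scaling AraC proportionally. Pair a vehicle group with a benzo[a]pyrene group at each level. Use about 0.57 µg/cm², since much smaller doses may give no signal.

Choose a level with low background, clear separation and no inhibitor toxicity. Controls near 20% tail DNA are a rough guide, but the values derive from limited CometChip work, so establish your own slide baseline. For the client's experiment, include separate vehicle controls with and without inhibitors.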